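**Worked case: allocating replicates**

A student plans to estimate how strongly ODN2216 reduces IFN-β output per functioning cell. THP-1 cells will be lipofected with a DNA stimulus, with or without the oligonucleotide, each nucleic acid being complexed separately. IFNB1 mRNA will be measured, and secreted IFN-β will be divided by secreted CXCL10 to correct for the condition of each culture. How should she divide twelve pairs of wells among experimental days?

Competition for the lipid is an obvious concern, which separate complexing addresses.

The number of days matters less than the denominator. A reference corrects for damage only if it suffers in step with everything else. If it is spared when protein synthesis fails, general damage passes straight into the ratio, and replication merely makes the misleading figure more precise.

CXCL10 is spared in this system. Lipofected ODN2216-like DNA can sharply lower both translation and viability with little change in its secretion. The student would count failing cells as functioning ones and report a strong, apparently selective inhibition of interferon.

She should drop the ratio, because normal CXCL10 shows neither health nor normal translation. Four independent days with three pairs each is a reasonable start, provided that the comparison wells receive an equal mass of oligonucleotide with thymines for the terminal guanines. Each day also needs untreated cells, viability counts and larger cultures for polysomes.

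Where interferon protein falls without its mRNA, those cultures supply the explanation. They receive 100 µg/ml cycloheximide at about eight hours, and their lysates are separated on 10–50% sucrose, with the 254 nm trace reporting global translation. Four fractions each get equal foreign RNA before extraction. For each transcript, she calculates 2^(Ct_spike − Ct_target) per fraction and divides by the sum. A lighter IFNB1 distribution with a heavier CXCL10 distribution indicates selective escape.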